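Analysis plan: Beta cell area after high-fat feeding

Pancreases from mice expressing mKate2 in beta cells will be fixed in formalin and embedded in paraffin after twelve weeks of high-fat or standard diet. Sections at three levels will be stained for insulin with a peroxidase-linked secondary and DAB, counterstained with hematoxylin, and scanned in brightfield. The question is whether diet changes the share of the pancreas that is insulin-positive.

Standard thresholding will be used. Fluorescence from mKate2 can persist in dewaxed paraffin sections, and it inflates stained area when a dye such as Alexa Fluor 594 is imaged through Texas Red filters. Here the scanner measures light absorbed by DAB, so reporter fluorescence does not contribute and needs no extra control.

We will separate DAB from hematoxylin by color deconvolution, apply one threshold set against a no-primary section, and divide positive area by tissue area. Levels will be pooled within each mouse before the diets are compared.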